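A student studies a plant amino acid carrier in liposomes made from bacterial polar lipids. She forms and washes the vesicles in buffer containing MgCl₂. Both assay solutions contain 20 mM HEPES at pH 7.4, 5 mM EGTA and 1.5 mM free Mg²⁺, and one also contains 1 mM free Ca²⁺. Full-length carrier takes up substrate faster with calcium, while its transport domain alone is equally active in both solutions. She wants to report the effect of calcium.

**When can such a comparison mislead?**

In low-salt buffer, chelating calcium without replacement deprives anionic lipids of counter-charges. Transport can stop, so restoring calcium imitates regulation.

**Does that apply here?**

No. Magnesium was present throughout, at equal free concentrations in both assays. The transport domain also works equally well without calcium, so the vesicles need no rescue.

**How should she proceed?**

She should compare initial rates per mole of incorporated protein as usual, and report the ratio, with its uncertainty, as calcium stimulation that requires the domain she removed.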